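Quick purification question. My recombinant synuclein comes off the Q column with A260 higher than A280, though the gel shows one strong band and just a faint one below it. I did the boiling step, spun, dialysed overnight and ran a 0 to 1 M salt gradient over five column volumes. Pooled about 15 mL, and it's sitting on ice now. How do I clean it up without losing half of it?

That's almost certainly nucleic acid, which survives boiling, binds Q and doesn't show with Coomassie. Synuclein has no tryptophan, so a little contamination dominates the spectrum.

I'd digest it and rerun the column. Add 2 mM MgCl2 and Benzonase at about 25 U/mL, then dialyse overnight at 4 °C against 20 mM Tris pH 8 with 2 mM MgCl2, using a 3.5 kDa membrane. The nuclease works better as the salt falls. Give it an hour at room temperature, filter, reload and run 0 to 500 mM NaCl over 20 column volumes, as your first gradient was too steep. Expect synuclein near 300 mM. Pool by gel and spectrum, aiming for an A260/A280 around 0.6 to 0.7, and keep every fraction until you've checked recovery by BCA.

If you have no nuclease, try taking 0.5 mL to pH 3.5, spinning and promptly neutralising the supernatant. Much of the nucleic acid can precipitate, but check protein recovery before committing the rest, particularly as your pool is salty.

The faint band is probably truncated synuclein, which can speed up aggregation, so leave out fractions enriched in it. For kinetics, finish on Superdex 75, which also clears residual nucleotides. Next time, precipitate the nucleic acid with 10 mg/mL streptomycin sulfate before the column.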